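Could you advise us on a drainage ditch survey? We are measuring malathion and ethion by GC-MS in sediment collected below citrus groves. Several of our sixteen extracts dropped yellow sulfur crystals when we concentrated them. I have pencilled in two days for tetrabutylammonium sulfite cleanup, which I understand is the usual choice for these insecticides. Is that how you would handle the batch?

I would try coarse copper granules first. Copper's reputation for destroying your insecticides comes from fine powder. With granules, expect to retain a little under nine-tenths in solvent. Sulfite takes more effort and is no milder overall.

Activate high-purity 10–40 mesh granules in concentrated hydrochloric acid, then wash three times each with ultrapure water, methanol and finally dichloromethane. Add half a teaspoon at a time until new copper stops discoloring. Refrigerate overnight, adding more if darkening continues. Performance in real sediment is not established, so first confirm recovery and sulfur removal in a spiked ditch extract.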